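A yeast biochemist would assume that a stock plasmid merely carries its insert. But pESC-LEU also holds a transfer RNA gene that reportedly reduces incorporation of a cross-linking amino acid, perhaps by disturbing the engineered translation machinery. Proteins that touch can appear not to.

Likewise, Borrelia bacteria marked with a kanamycin resistance cassette can survive standard gentamicin selection, possibly because the enzyme acts on both drugs. Untransformed cells then pass as transformants. Each tool does more than its label says.

**Exercise**

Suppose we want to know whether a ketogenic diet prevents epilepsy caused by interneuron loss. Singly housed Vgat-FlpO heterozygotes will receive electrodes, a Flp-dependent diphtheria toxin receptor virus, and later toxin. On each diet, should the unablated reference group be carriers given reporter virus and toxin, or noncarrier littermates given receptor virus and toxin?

**Solution**

One option treats a resident genetic modification as inert, so any side effect would be counted as experimental. Just as the cassette supplies survival without transformation, the driver line could supply seizures without cell loss. A diet suppressing those would wrongly appear to prevent the consequences of ablation.

Operated Vgat-FlpO heterozygotes can in fact seize unablated, at frequencies like those weeks after ablation. The evidence is thin, and faulty inhibition only a candidate cause, but noncarriers cannot measure this background.

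Choose the carriers, assigned at random, and add receptor-expressing carriers given saline. Following two recovery weeks, record a baseline week before diet or toxin, and continue until four weeks after ablation. Ask whether the diet shrinks the rise in seizures over that in control carriers.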